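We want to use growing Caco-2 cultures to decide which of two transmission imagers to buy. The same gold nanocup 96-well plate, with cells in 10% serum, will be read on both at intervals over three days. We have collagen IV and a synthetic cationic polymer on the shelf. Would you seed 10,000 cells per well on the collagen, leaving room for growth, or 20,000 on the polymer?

Variation between chips would normally be the first concern, but reading one plate on both machines removes it. I would look instead at how your test signal arises, which is entirely within a very shallow region next to the sensor. Whenever detection is confined like that, signal depends on how well the sample fills the region, and a poorly filled one makes even a good instrument look insensitive.

Your sample is the cell material pressed close to the gold. Fewer cells, less well spread, would give faint readings on both imagers. You might reject an adequate machine, or pay for sensitivity that a better culture would make unnecessary.

I'd take the second option, provided that your polymer is polyethyleneimine (PEI). Charge alone doesn't tell you which coating wins: with Caco-2, PEI can outperform poly-L-lysine as well as collagen IV and serum on bare gold. Likewise, 20,000 cells can give a steady signal where 10,000 gives a scattered one. Not every lab finds the same, so try both densities on PEI, collagen and bare gold before the demonstration.

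To coat, leave 50 µL of sterile 100 µg/mL PEI in each well, blanks included, for two hours at 37°C. Rinse twice with sterile water, since leftover PEI harms cells. Take a cell-free baseline in warm medium on each imager, then add 20,000 cells in 100 µL.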